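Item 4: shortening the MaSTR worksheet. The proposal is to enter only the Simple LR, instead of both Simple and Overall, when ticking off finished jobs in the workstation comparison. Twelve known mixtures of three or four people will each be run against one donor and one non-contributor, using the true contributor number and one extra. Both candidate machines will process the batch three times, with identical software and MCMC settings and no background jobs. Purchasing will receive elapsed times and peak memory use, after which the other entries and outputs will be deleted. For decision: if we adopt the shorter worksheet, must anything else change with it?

Purchasing will compare elapsed time and peak memory, so the worksheet matters only if shortening it changes the work done by either machine or the way that work is measured. Both candidates receive the same mixtures, reference profiles, contributor numbers, software and MCMC settings, with no background jobs. Copying one likelihood ratio instead of two happens after a job has finished and changes none of its computation. The shorter entry also applies to both machines, so it favors neither.

The Simple and Overall LRs need not agree, and choosing between them could matter when reporting evidential weight or validating an interpretation method. The non-contributor comparisons and the runs with an extra assumed contributor might make this look like such a validation. Here, though, they serve to provide a realistic range of computing loads. Nobody will draw a conclusion about inclusion, exclusion or contributor number from the entries, and they will be deleted along with the outputs. There is consequently no later analysis that the missing Overall LR could compromise.

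MCMC sampling will make the ratios vary somewhat between runs, and timings may fluctuate too. Three passes through the batch on each machine already show whether a speed difference exceeds that run-to-run variation, and a second LR column would not help with that judgment. Nor would it add much as evidence of completion, since the entry is made for a job that has already finished, and the Simple LR is enough to show that someone found its result. The demanding runs with five assumed contributors remain in the batch, so the test of peak memory is as severe as before.

Adopt the shorter worksheet and change nothing else.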